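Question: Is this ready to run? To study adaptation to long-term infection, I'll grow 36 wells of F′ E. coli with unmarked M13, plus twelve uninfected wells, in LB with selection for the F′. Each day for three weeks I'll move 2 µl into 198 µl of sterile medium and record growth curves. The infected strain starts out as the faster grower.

Best answer: Not yet, because your treatment is applied once and then assumed to be heritable. A treatment that cells can shed as they divide may gradually turn the treated group into another control.

M13 can drop out of most wells on this schedule, probably because some daughters receive none, and your growth advantage and F′ selection won't secure it. Those wells may remain fast growers, so you would still score them as infected.

Add about 1% uninfected ancestor to every transfer, controls included. Use 196 µl of medium, your 2 µl of culture, and 2 µl of a 1:100 dilution of a similarly dense overnight started from frozen stock. Then verify persistence every five passages and on the last day by spotting each well's filtrate on an ancestor overlay, with PCR to follow up negatives.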